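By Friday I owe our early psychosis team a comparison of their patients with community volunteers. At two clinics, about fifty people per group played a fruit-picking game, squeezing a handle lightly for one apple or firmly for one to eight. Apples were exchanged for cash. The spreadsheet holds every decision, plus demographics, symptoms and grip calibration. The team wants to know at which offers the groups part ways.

Most people would start with one mixed model and trust the participant effects to soak up unusual players. I am tempted too, but people who squeeze firmly on every round form a clump that a normal distribution may fit poorly. If they make up about a quarter of patients and under a tenth of volunteers, patients could look harder working for one apple, while reluctance among the rest at eight disappears from view. Some labs see no such imbalance, so I have to look.

I will fix the primary analysis first, then inspect each player's choices across offers. My first table will count always-firm and always-light players by group, with Fisher's exact tests. My second will show the same mixed logistic regression with those players kept and removed, using group, offer, their interaction, age, sex, clinic, and player intercepts and slopes. Both versions need contrasts and confidence intervals at each offer and for eight minus one.

Removing always-firm players necessarily pulls down the group that had more. Should the versions diverge, I will describe rigid responding and the flexible players' behavior as separate findings. I will not label the rigid players highly motivated, since the handle might simply have been too easy.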